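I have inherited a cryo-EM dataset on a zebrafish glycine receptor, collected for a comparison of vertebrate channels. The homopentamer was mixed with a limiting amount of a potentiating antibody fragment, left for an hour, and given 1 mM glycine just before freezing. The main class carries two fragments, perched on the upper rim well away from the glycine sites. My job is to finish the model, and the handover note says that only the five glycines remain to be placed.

The fragment had an hour's head start on glycine. A potentiator favors the agonist-bound shape, so it may have shut empty pockets from the rim and kept glycine out. Saturating concentration therefore doesn't entitle me to five ligands.

First I'll list every subunit the fragments touch, however lightly, and follow each to the pocket its loop C covers. I predict that those pockets may be closed but empty, and the rest filled.

I'll refine without symmetry, set the contour where an uncontacted site shows strong glycine, and inspect the others at that level, checking that their side chains are equally clear. No glycine gets copied from a template. Tilt and lid closure I'll measure separately against agonist-bound and antagonist-bound references.

The deciding test is matched grids with glycine added first. If missing density appears, that supports exclusion. Otherwise I'll consider competition, negative cooperativity or poor resolution. I'll request binding and washout data too. The evidence for this effect is thin and comes from another receptor, and absent density could still hide low occupancy.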